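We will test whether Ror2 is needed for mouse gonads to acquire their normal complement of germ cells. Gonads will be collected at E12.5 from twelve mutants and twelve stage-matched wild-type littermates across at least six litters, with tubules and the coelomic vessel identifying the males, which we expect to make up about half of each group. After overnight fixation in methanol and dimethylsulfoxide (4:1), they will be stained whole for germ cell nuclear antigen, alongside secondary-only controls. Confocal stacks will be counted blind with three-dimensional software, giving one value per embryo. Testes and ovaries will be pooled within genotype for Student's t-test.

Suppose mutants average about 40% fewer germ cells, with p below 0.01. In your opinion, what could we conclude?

Germ cell nuclear antigen marks germ cell nuclei in both sexes at E12.5, and counting through a whole gonad gives a total that does not depend on which sections were sampled. That total reflects how many cells arrived and how well they divided and survived. Blind counting, stage-matched littermates and one value per embryo make this a fair comparison.

Pooling testes and ovaries could mislead if the sexes differed greatly in germ cell number and were also unevenly divided between genotypes. At E12.5, however, germ cells in both sexes are still proliferating and their numbers are broadly similar. Meiotic entry in the ovary and mitotic arrest in the testis begin at about E13.5. Both groups should also be about half male. As a rough illustration, even if testes held 20% more germ cells, and chance gave eight males among the controls and four among the mutants, the means would differ by only about 6%. That is far short of 40%, and with balanced groups a sex difference would mostly add scatter. Pooling is therefore reasonable.

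You could conclude that Ror2 is needed for the gonads to acquire their normal complement of germ cells by E12.5, with mutants reaching about 60% of the wild-type number. Whether the shortfall arises through migration, proliferation or survival, and whether Ror2 acts in the germ cells or their surroundings, are questions for subsequent experiments.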